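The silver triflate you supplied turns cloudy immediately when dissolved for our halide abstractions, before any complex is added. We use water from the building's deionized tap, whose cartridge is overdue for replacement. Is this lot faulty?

The lot is probably fine, and the water is the much likelier cause. An exhausted deionizer cartridge lets chloride through, and even around a part per million can give a visible silver chloride haze. Silver triflate itself is very soluble in water and should give a clear, colourless solution.

To confirm this, dissolve about 20 mg in 1 mL of fresh ultrapure or bottled HPLC-grade water, and the same amount in your tap's water. Use new vials rinsed only with the water being tested, since glassware washed at that tap can carry chloride. Compare them against a dark background. If only the tap sample clouds, you have your answer. If you have silver nitrate, a few drops of a 0.1 M solution in tap water acidified with dilute nitric acid gives an independent check. A white haze that persists in acid and turns grey or violet in light is silver chloride. Dispose of the test solutions as silver waste.

Replace the cartridge and flush the line, and use bottled water until the tap passes that test. Make the solutions fresh, in amber or foil-wrapped glass. If your chemistry doesn't need water, dry acetone, THF or acetonitrile will also dissolve the salt, although acetonitrile may bind to the site you open on the metal.

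Your earlier abstractions may well be fine, since a faint haze consumes very little silver. A heavy precipitate could have left you short of a full equivalent, so check those products for remaining halide complex. For reliable stoichiometry, remake any cloudy stock solutions.

If the salt also clouds in good water and a clean vial, or the solid is distinctly grey or brown, it may have decomposed or been contaminated. In that case, send us the lot number, the date opened and a photograph of both vials so we can look into it. Otherwise, carry on using it and store it tightly closed, dry and dark.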